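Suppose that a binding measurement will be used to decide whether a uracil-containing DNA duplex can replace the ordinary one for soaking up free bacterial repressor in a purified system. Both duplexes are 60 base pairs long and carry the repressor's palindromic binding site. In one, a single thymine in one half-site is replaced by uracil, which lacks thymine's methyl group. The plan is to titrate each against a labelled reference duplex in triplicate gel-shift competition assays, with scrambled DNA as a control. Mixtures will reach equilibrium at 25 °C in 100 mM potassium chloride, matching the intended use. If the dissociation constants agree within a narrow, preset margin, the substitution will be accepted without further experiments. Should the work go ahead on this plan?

Removing one thymine methyl group can weaken a repressor's contact in the major groove, and the untouched half of the palindrome will not necessarily make up for it. However, a dimer bound across the site feels both halves, so any penalty enters the overall dissociation constant. That is the quantity your competition measures, and it is also what determines how much repressor a given amount of duplex leaves free.

Agreement within a margin still allows a small difference, so consider whether your application could magnify one. With duplex in excess, free repressor is approximately the dissociation constant multiplied by the ratio of bound repressor to empty sites. A constant that is 10 percent higher therefore leaves about 10 percent more free, turning 99 percent capture into roughly 98.9 percent. As the duplex approaches saturation, capacity matters more and the affinity difference matters less. Neither regime enlarges the error.

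The gel could also distort matters, since complexes can dissociate while running. Here, though, you follow the same labelled reference in every lane, and the competition has already reached equilibrium in the tube, so losses should affect both titrations alike. The two duplexes might have different binding and release rates with the same ratio, but that would not alter how much they hold at equilibrium. Weak binding to the flanking DNA is common to both, and the scrambled control shows how much competition comes from binding of that kind.

Finally, the uracil duplex might behave differently in use than in the test. In cells or extracts, uracil-DNA glycosylase would remove the base, and even a little enzyme could process many molecules. Your system is purified, nothing you describe suggests such activity, and uracil in DNA is chemically stable under these conditions. The temperature and salt also match the intended use.

Yes, go ahead as planned. If the constants agree within your preset margin, I am confident that you can accept the substitution without further experiments.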